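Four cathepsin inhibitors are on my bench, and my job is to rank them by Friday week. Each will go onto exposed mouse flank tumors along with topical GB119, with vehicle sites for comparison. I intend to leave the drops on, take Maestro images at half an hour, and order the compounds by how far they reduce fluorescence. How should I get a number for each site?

Above all, I need two probe references: intact GB119 from a tube and just-treated skin, and activated GB119 from uninhibited tumor at about 30 minutes, both minus autofluorescence. Inhibited tumor won't serve as the intact reference, because some activation may survive.

I'll unmix these alongside untreated tissue and stage, then calculate inhibition as 1 − (activated signal with compound / activated signal with vehicle). A 100-fold excess of GB111-NH2 will be my control, and normal tissue should stay low. Every site gets read unwashed, as rinsing alone removes roughly half the signal.

Why would one dye need two spectra? Because on tumor the activated probe's emission is shifted from the intact probe's, and both are present. A single spectrum could count leftover probe as surviving activity. What produces the shift is unsettled, and its support is a lone example without numbers. Cathepsin action might do it, but so might solvent or tissue absorption, and successful inhibition won't decide between them.

I'll therefore calculate everything with and without the intact component. If the values hardly move, I'll rank using one baseline-subtracted spectrum and the same control. Otherwise, I'll rank on the activated component.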